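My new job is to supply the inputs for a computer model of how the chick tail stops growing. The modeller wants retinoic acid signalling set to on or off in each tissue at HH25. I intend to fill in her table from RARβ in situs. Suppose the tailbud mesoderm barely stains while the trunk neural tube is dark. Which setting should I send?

Sending "off" would build a false assumption into every simulation. RARβ is faint in the chick tailbud at this age even with the pathway running, and the dark trunk only vouches for my probe.

I should take this entry from Crabp2, a retinoic acid target that shows up clearly in the tailbud and generally weakens when signalling is inhibited. It won't supply a concentration, but her table only needs a qualitative call. I'll stain HH25 tails for Crabp2 and enter "on" for the mesoderm progenitors it marks.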